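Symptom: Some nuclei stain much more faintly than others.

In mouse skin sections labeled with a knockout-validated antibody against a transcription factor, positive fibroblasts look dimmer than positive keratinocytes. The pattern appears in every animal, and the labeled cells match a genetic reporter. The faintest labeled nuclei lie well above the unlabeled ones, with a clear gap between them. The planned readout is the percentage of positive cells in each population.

Assessment: Uneven staining matters when brightness is used to compare protein levels between cell types, because an antibody may detect its target better in one type. That comparison requires confirmation with an independent antibody. Here the readout is a count, and dim cells are comfortably detected, so reordering the positives would change nothing.

Action: Proceed with the existing stain. Segment nuclei on the DNA channel, set a threshold within the gap using knockout sections as the negative reference, and calculate 100 × positive nuclei/total nuclei for each population. Treat animals as replicates.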